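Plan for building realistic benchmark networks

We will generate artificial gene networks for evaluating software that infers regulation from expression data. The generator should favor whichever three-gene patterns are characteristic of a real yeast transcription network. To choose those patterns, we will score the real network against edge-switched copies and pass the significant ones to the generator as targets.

Targets will rest on four differently seeded, degree-preserving runs of 10,000 copies. Single runs can give widely different p-values in E. coli's transcription network, and we presume neither stability nor instability in yeast.

We will report labeled ranges of empirical p-values for count and for concentration (count divided by all connected triples), since these can rank networks oppositely. Where runs conflict, we will first try more switching between samples, leaving persistent conflicts unresolved.

The generator will receive only patterns significant in four agreeing runs, each matched on the statistic that qualified it.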